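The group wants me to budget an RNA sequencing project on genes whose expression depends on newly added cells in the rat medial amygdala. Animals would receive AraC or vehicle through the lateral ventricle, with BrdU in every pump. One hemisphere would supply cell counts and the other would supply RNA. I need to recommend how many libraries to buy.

Before pricing libraries, I need the groups to differ in new amygdala cells. Ventricular AraC leaves those counts about unchanged in rats, and ventricular BrdU labels hardly anything so far lateral. I could end up attributing expression differences to a loss that never occurred. I will first put a few AraC and vehicle rats through the planned regimen with systemically injected BrdU, counting the amygdala alongside a periventricular positive control. A fall in the control alone will not be enough. I am budgeting for that pilot now and releasing sequencing money only after amygdala knockdown is demonstrated.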